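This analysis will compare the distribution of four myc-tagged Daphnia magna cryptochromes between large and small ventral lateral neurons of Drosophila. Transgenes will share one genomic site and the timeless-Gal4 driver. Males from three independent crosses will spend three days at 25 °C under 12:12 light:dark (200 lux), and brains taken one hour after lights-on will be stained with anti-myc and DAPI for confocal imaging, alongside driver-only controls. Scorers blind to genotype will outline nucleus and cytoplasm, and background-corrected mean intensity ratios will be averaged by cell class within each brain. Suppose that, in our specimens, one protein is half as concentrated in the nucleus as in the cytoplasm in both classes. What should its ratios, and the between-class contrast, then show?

If I got a misleading answer despite clean driver-only controls, where would it have come from? I first wonder about the single time point, since cryptochrome abundance and location can vary with light and circadian phase. But the twofold difference is stipulated for these very specimens, and both classes are fixed together. Timing limits my conclusion to one hour after lights-on without changing the expected ratios.

Next I work back to the outlines, which those controls cannot check. Small neurons have a thinner cytoplasmic rim, so blur could mix it with the dimmer nucleus and surroundings, raising their ratio more than that of the large neurons. How much? Roughly, the rim is a micrometre or more across its usable parts, against a lateral resolution of about a quarter of a micrometre with a high-aperture objective. In a section through the middle of the nucleus, that is resolvable. Losing a tenth of the cytoplasmic signal would move 0.50 to about 0.56, whereas making the protein look evenly distributed would require losing half. I would expect serious distortion only with projections, thick optical sections or generous outlines, so I would use central sections and stay just inside the boundaries.

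Differences in driver strength or cell volume drop out, because I am dividing mean intensities within each cell.

I therefore expect nuclear-to-cytoplasmic ratios near 0.5 in both classes, with a between-class difference near zero, or a quotient near one. The protein should read as similarly enriched in the cytoplasm of large and small neurons at this time of day.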